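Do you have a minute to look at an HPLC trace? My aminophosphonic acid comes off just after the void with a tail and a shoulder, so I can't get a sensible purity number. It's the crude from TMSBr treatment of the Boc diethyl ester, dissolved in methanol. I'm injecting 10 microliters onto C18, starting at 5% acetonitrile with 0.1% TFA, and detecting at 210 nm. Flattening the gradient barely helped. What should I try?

First, evaporate the methanol, redissolve in aqueous 0.1% TFA and inject 2 µL. A 10 µL methanol plug can easily distort such an early peak. Start at 0% acetonitrile if your column tolerates it.

If it stays near the void, you need more retention before quoting purity. Try zwitterionic HILIC, running from 80% to 40% acetonitrile with 10 to 20 mM ammonium acetate, and inject in the starting eluent. Persistent tailing suggests phosphonate binding to steel, which inert hardware reduces.

Bromide absorbs at 210 nm and elutes near the void, so inject sodium bromide for comparison. Check any surviving shoulder by LC-MS, where M+28 suggests monoethyl ester or N-ethyl product from the ethyl bromide released during deprotection. For a number today, quantitative phosphorus NMR with an internal standard is more trustworthy.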